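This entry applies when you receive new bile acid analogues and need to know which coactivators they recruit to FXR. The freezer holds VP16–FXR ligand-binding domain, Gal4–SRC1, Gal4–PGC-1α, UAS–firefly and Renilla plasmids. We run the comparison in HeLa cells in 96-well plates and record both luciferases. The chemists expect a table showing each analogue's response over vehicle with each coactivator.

1. Obtain an RXRα expression plasmid without Gal4 or VP16. The two fusions look sufficient because Gal4 binds DNA, but omitting FXR's partner can hide weak agonists with SRC1 and even potent ones with PGC-1α.
2. Combine 50 ng firefly reporter, 5 ng per fusion, 1 ng Renilla and about 5 ng RXRα per well. Omit separate Renilla if the Gal4 vector encodes it.
3. Pilot both coactivators at zero and several RXR doses, using vehicle, a strong agonist and a weak one. Balance DNA with empty vector. Evidence across cells and constructs is thin, so yours may differ.
4. Dose 24 hours after transfection and read at 48 hours. Divide treated firefly/Renilla by vehicle firefly/Renilla from the matching mix, and inspect baselines, since RXR could move them.
5. Fix RXR at the smallest reliably effective dose so that analogues are comparable.
6. Substitute empty VP16 in control wells, retaining RXR, because RXR may itself contact coactivators.
7. If the strong agonist reads flat, check RXR first, since potency cannot be trusted to replace it.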